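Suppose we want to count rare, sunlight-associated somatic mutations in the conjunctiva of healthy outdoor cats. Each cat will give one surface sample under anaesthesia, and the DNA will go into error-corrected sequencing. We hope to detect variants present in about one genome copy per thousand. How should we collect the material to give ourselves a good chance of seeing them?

A mutation can be read only if a molecule carrying it is recovered. With N independent copies analysed and variant fraction f, the chance of including one is about 1 − exp(−Nf). For 95% at f = 0.001, N must reach 3,000 after processing losses. Deeper sequencing cannot replace missing molecules.

A stiff cervical brush seems the way to raise N, but in healthy anaesthetised cats, Copan's small flocked swab averages five- to sixfold more host DNA. Where input is limiting, the detectable fraction falls proportionally. Collect with that FLOQSwab, freeze it dry at −20 °C, and extract into 50 µL using the Maxwell 16 Buccal Swab LEV kit.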